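"The product has left the water, so it must be in the solvent." Anyone extracting rhamnolipid surfactants could make that mistake. At the wrong acidity, much of the product reaches neither destination, probably being caught by proteins in a layer between the liquids.

A flattened retina invites a similar error. It looks like the whole tissue, but dissection has removed some of its thinly populated margin. If diseased retinas lose more margin, their inflated density can conceal cell death. Each measurement describes only the portion collected.

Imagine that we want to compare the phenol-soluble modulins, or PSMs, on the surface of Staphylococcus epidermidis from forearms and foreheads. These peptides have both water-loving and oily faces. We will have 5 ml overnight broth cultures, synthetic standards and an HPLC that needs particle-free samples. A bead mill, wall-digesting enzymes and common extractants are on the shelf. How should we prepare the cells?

Particle-free means that solids will be discarded, along with whatever adheres to them. Break the cells, and their wreckage could become our middle layer. If isolates lose unequal amounts, as retinas do, we could invent a difference between skin sites or miss a real one.

In Staphylococcus aureus, on limited evidence, lysostaphin digestion before extraction with the detergent CHAPS recovers less PSM than washing intact cells, perhaps because released proteins or lipids adsorb it. For our species, that is only a suspicion.

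So begin with whole cells: 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, then 5 minutes at 20,000g. Before trusting any lysate, split a pellet into intact and lysed portions, using the same extractant, each with and without a known peptide spike before centrifugation. Divide the spike's increment by the amount added. Poorer recovery after lysis would confirm that the cleared lysate cannot serve as a total.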